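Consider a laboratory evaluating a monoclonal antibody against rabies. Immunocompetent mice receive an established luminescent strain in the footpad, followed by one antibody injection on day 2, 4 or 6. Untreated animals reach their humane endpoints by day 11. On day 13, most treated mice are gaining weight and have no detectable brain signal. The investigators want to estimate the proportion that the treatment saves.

That proportion cannot yet be estimated, because postponed disease and lasting protection look alike on day 13. Virus can persist in the footpad and rebound two to three weeks after dosing, even with an intact immune system. Deaths can occur more than two months after infection.

The essential measure is therefore to follow every survivor for months. Image the foot, spine and brain throughout, treating new brain signal as a warning of illness. Finish with quantitative RT-PCR on brain tissue, since imaging misses low burdens.

Measure the antibody's half-life as well, and calculate the fraction remaining as 0.5^(days since dosing/half-life). A 13-day half-life leaves about one third at three weeks, and virus can surge despite that much. Treated mice lacking adaptive immunity show how much delay the antibody provides without it. Similar rebound timing in normal mice suggests failed host control.

Estimate long-term survival separately for each injection day. Earlier treatment usually protects better, but findings on timing and relapse vary among laboratories, so verify both with your own virus, antibody and dose.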